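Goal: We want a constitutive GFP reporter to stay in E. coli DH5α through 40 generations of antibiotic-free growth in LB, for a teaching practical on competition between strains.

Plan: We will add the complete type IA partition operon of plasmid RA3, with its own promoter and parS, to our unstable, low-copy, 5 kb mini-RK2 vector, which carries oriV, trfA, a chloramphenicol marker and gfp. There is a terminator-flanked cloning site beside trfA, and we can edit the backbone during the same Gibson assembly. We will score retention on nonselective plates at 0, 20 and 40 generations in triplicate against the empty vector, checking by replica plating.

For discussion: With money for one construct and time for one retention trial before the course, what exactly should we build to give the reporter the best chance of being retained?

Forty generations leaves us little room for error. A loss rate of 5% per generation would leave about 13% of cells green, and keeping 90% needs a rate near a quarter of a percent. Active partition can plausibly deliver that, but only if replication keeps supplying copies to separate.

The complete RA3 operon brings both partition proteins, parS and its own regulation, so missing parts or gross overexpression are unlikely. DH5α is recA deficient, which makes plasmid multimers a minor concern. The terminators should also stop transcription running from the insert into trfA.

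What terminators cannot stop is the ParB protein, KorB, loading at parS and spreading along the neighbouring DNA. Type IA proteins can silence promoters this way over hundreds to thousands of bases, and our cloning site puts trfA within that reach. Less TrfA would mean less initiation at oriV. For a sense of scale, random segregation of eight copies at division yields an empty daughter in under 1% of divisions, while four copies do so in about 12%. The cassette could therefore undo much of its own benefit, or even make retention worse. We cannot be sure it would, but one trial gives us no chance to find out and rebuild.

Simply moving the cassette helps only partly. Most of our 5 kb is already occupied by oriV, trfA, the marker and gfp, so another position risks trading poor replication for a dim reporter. Spacers would also be a gamble, since we do not know how far KorB will travel. Could we stop it instead? Spreading proceeds along the DNA, so a tightly bound protein on each side of the cassette should obstruct it whatever its natural range. Lac operators are short enough to add in our Gibson primers, and LacI binds them very tightly.

An empty operator would block nothing, however. Even wild-type E. coli has only about ten LacI tetramers, and each plasmid copy would bring two more sites to fill. Relying on the host risks leaving the barriers open too often, so we should supply excess repressor.

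We should build a high-affinity lac operator, the complete RA3 operon with its promoter and parS, and a second operator into the existing site, adding lacIq to the backbone in the same assembly. The origin, trfA, the marker and gfp stay outside the flanked region. We can then run the planned trial, keeping lac inducers out of both it and the practical so that LacI stays bound.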